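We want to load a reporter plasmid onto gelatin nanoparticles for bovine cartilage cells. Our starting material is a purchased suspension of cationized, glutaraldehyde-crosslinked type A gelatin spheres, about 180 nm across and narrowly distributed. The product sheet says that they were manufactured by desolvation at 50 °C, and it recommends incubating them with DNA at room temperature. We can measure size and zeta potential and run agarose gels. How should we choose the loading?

Follow the supplier's instructions and run an ordinary loading titration.

High preparation temperatures are a concern when dissolved gelatin and plasmid assemble into particles together. In that process, mixing near 55 °C yields large, uneven complexes, so the gelatin is first cooled to about 37 °C. Your spheres are already formed and covalently fixed, and the DNA will simply adsorb onto them. Their manufacturing temperature gives you no reason to alter the protocol, and they need no heating and chilling to set them.

1. Hold the amount of plasmid constant and add increasing amounts of spheres across the recommended range.
2. Incubate at room temperature for the stated time, in the recommended liquid.
3. Run each sample on agarose beside free plasmid. Loss of the migrating bands indicates binding.
4. Measure size and zeta potential, since enough DNA to cancel the surface charge can cause clumping.
5. Choose the smallest amount of spheres that retains the DNA while staying positive and well dispersed, then check expression and viability in your cartilage cells.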